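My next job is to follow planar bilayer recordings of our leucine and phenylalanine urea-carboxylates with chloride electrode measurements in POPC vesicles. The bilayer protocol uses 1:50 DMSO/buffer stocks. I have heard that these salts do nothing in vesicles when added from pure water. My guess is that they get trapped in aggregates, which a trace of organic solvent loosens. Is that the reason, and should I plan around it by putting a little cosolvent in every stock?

Your explanation is possible, but the cause has not been established, so I would not design around it. Both types give modest electrode responses from 5 mM DMSO stocks, and the reported failure is with 5 mM stocks in plain water.

Both also produce bilayer currents from 1:50 DMSO/buffer. In a POPC pH-gradient assay, the phenylalanine salts are similarly potent from 95:5 water/ethanol and DMSO, while the leucine salts yield no measurable EC50 from either. Because the assay changes along with the solvent, none of this shows that a little cosolvent restores an electrode signal.

Begin with 5 mM in DMSO at 10 mol%, increasing the volume until efflux is clear. Since solvent findings vary from group to group, run that dose in triplicate from 5 mM stocks in DMSO, water and 95:5 water/ethanol. Use one vesicle batch, look for solids, and subtract matched blanks.

Report each stock's solvent and concentration, and confirm aqueous negatives from DMSO. Do the follow-up from DMSO unless an aqueous stock equals or exceeds it.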